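A fly geneticist would naturally assume that if a mobile DNA element jumps out of a gene and leaves the site its normal length, the gene is fine. Yet such a fly can lack detectable protein, possibly through a tiny lesion some distance away. Screening by length throws that mutant out. Any rule modelled on the familiar positive risks losing the unfamiliar one, and what remains makes the rule look sound.

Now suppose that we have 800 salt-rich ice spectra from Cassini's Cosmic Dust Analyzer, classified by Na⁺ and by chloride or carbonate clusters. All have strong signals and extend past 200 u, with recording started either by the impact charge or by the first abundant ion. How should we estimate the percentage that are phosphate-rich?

The salt-rich definition is our length screen, and the phosphate grain is our unfamiliar mutant. When arriving Na⁺ starts the recording, its own line is left out. Chloride and carbonate grains remain recognizable by their clusters. Phosphate grains have no such fallback, and apparently never reach our 800, so we would think them rarer than they are. That explanation rests on few events and is untested.

The geneticist can go back and stain for protein, but we cannot recover unrecorded ions. Instead, we keep only impact-triggered spectra, roughly 36% of the class, in both numerator and denominator. Assuming that the subtypes trigger on impact equally often, divide the phosphate count by that smaller total and attach an exact binomial interval. Quote the fraction of all 800 as a conservative figure, probably almost three times too small.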